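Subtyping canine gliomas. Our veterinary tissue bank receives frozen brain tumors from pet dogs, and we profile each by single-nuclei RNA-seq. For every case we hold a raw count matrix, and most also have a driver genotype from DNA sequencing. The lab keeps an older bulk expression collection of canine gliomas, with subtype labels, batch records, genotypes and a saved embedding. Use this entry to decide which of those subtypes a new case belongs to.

1. Build each dog's primary profile by summing raw counts from neoplastic nuclei only. Identify them by markers together with inferred copy-number changes, and exclude neurons, normal glia, immune cells and vessels. Although the reference is whole tissue, summing everything does not reliably recreate it, because tissue pieces, nuclear recovery and RNA content differ. Surplus normal nuclei can draw a glioma toward reference samples rich in similar cells.

2. Make an all-nuclei profile too, and record the neoplastic fraction, so that you can investigate doubtful calls. Do not integrate by dog, which can erase genotype differences.

3. Quantile-normalize each set of profiles to the reference's log-scale distribution to make values comparable.

4. Fit each reference gene against batch and driver genotype, giving zero weight to samples of unknown genotype or mostly normal brain. Across new genotyped tumors, calculate offset = mean(observed expression − reference expectation for that genotype). Subtract it from every profile in that set. This removes platform effects while protecting biology.

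5. Keep the variable genes that defined the reference clusters, since the embedding depends on them. Impute missing ones from the mean of about 15 nearest bulk samples by cosine distance.

6. Center genes consistently with the reference, project into the fixed embedding, and take the subtype of neighboring labeled samples. A cluster defined by adjacent brain represents contamination and is not a subtype.

7. Check subtype markers and centroid correlations. Genotype agreement is partly circular after step 4.

8. If the profiles disagree, favor the neoplastic call and inspect the abundant normal cells. Resample scarce neoplastic nuclei, and leave unstable cases unassigned.

9. Test both constructions against matched bulk wherever possible. Results from other labs are mixed, and this default needs validation in canine glioma. It may fail for subtypes defined mainly by stromal or immune expression.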